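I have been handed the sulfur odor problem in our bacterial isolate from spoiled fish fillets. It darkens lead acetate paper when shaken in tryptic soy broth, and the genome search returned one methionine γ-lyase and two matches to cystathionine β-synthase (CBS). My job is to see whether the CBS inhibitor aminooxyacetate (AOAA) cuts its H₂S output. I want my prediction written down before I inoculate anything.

First I need those matches' annotated reactions. Bacterial CBS hits are often CysK and CysM, cysteine synthases that consume sulfide. AOAA attacks their pyridoxal phosphate cofactor too. My paper reports production minus consumption, so if these are cysteine synthases and the lyase keeps working, I predict darker paper, even in rich broth.

I will compare untreated cultures with 50 μM AOAA, keeping controls unsaturated and normalizing to density. This mechanism is inferred from one species, so I will check whether deleting cysK also raises H₂S and complementation reverses it.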